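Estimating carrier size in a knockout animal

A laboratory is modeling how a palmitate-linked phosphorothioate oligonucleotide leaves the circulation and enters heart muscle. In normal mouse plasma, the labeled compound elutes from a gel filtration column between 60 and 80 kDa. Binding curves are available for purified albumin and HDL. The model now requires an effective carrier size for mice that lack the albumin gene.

Entering the size of HDL could overestimate the answer severalfold. Backbone-binding proteins such as histidine-rich glycoprotein (HRG) elute near albumin and may retain the compound there. Extend the binding measurements to HRG, transferrin and LDL. For every carrier, calculate w = C/Kd, using its molar binding-site concentration in knockout plasma, where other proteins may roughly double. Sum the shares, w/(1 + Σw), within each size window. Provisionally expect 60–80 kDa. Because evidence is limited, check whole knockout plasma, and name the carrier only after depletion and add-back.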